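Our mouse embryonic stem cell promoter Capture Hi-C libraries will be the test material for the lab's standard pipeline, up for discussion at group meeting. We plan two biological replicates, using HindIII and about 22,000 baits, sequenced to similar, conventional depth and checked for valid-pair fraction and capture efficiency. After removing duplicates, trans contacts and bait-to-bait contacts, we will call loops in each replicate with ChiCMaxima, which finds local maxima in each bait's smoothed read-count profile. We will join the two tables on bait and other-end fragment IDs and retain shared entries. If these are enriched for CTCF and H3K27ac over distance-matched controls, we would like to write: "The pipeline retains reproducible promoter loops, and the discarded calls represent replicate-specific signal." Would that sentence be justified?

I have two claims to assess: that the retained calls are reproducible, and that the discarded ones are specific to a replicate.

Unequal library quality could create differences, but similar depth and the valid-pair and capture checks address that. Removing duplicates deals with PCR inflation, and excluding trans and bait-to-bait contacts removes classes with different backgrounds. Distance matching stops proximity to promoters from trivially explaining the enrichment.

That leaves the join, which requires both replicates to put a maximum on exactly the same HindIII fragment. These fragments average about 4 kb. At conventional depth spread over 22,000 baits, I expect modest counts on individual distal fragments. If neighbors each average 20 reads, sampling noise is about 4.5 reads, or over 20%. Smoothing helps locate the broad peak, but it also makes neighboring values similar, so small fluctuations can decide which fragment is highest. The same loop could easily peak one or several fragments apart, even in two samplings of one library, and the join would discard both calls. Labs have reported mixed results on how often replicate calls miss each other this way.

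Would the enrichment rescue the sentence? It would suggest that the retained set is biologically meaningful, but it says nothing about the discarded set, which might be just as enriched. I expect that set to contain many shared loops with shifted summits, along with weaker shared loops that narrowly missed being called once. The exact matches are reproducible in a narrow sense, but probably favor sharp, strong peaks.

So the sentence would not be justified, and I would change the join before making it standard. I would match calls for the same bait within a preset tolerance, starting at about 20 kb, and check the distances between replicates' nearest summits against a distance-matched random expectation to see that this window is sensible. If the enrichment holds, I would write: "The pipeline retains promoter loops called within 20 kb in both replicates, and these are enriched for CTCF and H3K27ac. Unmatched calls are unconfirmed at this sequencing depth."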